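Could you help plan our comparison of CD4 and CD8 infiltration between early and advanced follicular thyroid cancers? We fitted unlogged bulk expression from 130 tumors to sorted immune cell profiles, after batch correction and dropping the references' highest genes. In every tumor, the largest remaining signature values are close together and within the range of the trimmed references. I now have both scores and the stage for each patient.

Linear least squares can drive CD4 and CD8 estimates in opposite directions when a few signature genes are extremely high in tumors and dominate the error. That calls for repeatedly removing each tumor's top gene from all samples and refitting. Your tumors' largest values sit within the trimmed reference range, so that cause is absent. Keep your signature and existing scores. Compare each score between stages with a Wilcoxon rank-sum test, allowing for the two tests. Interpret each as relative abundance across these tumors, without dividing one by the other.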